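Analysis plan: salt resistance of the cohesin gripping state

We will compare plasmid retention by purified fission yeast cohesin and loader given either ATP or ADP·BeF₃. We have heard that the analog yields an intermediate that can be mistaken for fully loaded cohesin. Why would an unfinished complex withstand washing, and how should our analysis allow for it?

Scoring everything that survives cold high salt as loaded would include this DNA-encircling intermediate. Salt probably breaks its electrostatic grip while a protein enclosure stays shut. Hydrolysis probably adds stability by completing DNA entry into the main ring.

Whatever the mechanism, 60 minutes in high salt at 32°C removes the intermediate, while ATP-loaded cohesin remains. We will apply that treatment to both washed reactions, comparing each with portions measured immediately or held on ice for the hour. Only signal that survives warming will count as stable loading.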